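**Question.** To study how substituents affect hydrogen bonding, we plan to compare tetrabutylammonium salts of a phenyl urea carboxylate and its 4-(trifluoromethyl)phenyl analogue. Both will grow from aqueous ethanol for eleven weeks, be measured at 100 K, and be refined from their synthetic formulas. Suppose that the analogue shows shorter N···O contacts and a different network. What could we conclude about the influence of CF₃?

**Model answer.** The inference requires each molecule to emerge unchanged from a prolonged incubation. Yet decay continues while a sample stands, and properties of the products may be credited to their precursor. In enzyme assays, doubly hydroxylated arginine breaks down on standing, possibly creating species that are then attributed to the enzyme. Here, a network created by a breakdown product would be attributed to the intended substituent, giving it credit for an effect it never had.

We can therefore conclude nothing about CF₃ until its presence is confirmed. In this type of salt it can become COOH during weeks in aqueous ethanol, at an unknown rate, and that acid forms hydrogen bonds of its own.

Before fitting disordered fluorines, omit them and look for a planar carbon with two peaks about 123° apart, with possible O···O contacts of 2.5–2.7 Å. Compare mother liquor, washed crystals and starting solid by high-resolution mass spectrometry for a 23.998 Da decrease. If the crystals have converted, report them as a different compound, and try regrowing both salts rapidly from dry solvent for the comparison.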